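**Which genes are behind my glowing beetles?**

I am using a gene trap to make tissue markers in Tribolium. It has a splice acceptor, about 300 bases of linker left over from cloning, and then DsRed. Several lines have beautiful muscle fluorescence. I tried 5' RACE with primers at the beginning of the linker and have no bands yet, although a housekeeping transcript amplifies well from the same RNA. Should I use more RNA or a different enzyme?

**Best answer**

Move the primers into DsRed before changing either. Your red muscle proves that some RNA carries the reporter's coding sequence, but it proves nothing about the linker. A long linker can hide a cryptic acceptor, and splicing to one near DsRed would cut away everything your primers recognize. No enzyme can fix that.

Number the bases from the DsRed start codon. Make cDNA with an antisense primer in the 200–300 window, then nest with primers at 120–180 and 50–100. Make sure none also binds another fluorescent marker in your stock.

Do not discard a band for looking too small. Sequence it and compare it with your plasmid, working backward from DsRed. The point of divergence marks the likely splice, and the plasmid should have an AG just before it. Map only the beetle portion, look for a donor at its end, and confirm insertion position and direction by flanking PCR.

The direct evidence for this explanation is limited and involves an IRES cassette in mosquitoes. Finding the same shortened junction in independent beetle lines would make a good case for yours.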